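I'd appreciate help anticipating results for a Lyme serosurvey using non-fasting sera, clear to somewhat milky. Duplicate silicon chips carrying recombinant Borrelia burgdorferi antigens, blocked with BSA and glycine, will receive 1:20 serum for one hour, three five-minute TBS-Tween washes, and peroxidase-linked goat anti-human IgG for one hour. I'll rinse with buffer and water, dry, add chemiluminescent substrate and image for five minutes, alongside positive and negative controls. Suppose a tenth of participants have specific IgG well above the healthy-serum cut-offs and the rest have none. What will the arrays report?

The camera records light generated by peroxidase retained at each antigen spot, which ordinarily reflects how much human IgG has bound there. To mislead, another serum component must change that binding, remain on the chip and generate signal, or be present during imaging to suppress it.

Lipid is the obvious candidate in milky sera. Turbidity matters when light passes through the sample, but here the serum is diluted twentyfold and removed by three detergent washes, with further rinses before imaging. Lipoproteins would instead have to coat the blocked surface firmly enough to hide most of a strong antibody response, or trap enough conjugate to lift a negative over the cut-off. Ordinary post-meal lipaemia is unlikely to do either, although it could cause small shifts that would matter for borderline samples.

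Haemoglobin from unnoticed haemolysis could also contribute, because haem has peroxidase-like activity, while bilirubin could absorb light or interfere with the reaction. Both, however, are washed away long before substrate arrives, and any residual haem is a much weaker catalyst than the enzyme label. A serum without specific IgG should therefore give only the low background represented by the healthy sera, whether it began clear or milky.

With the controls behaving normally, the arrays should report about a tenth of participants as seropositive, with spots clearly above the cut-offs for the antigens their IgG recognises and agreement between duplicate chips. The remainder should read negative, apart from the occasional marginal result inherent in cut-offs drawn from a healthy population. Milkiness should not materially change the classifications, so the non-fasting sera can be used as planned.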